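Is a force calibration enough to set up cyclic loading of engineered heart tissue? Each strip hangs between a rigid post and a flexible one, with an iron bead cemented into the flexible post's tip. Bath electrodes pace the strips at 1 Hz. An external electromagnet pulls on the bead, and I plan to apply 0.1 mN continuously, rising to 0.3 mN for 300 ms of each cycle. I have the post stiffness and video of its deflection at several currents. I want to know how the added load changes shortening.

Yes, calibrate the force and keep your continuous baseline.

A baseline field causes trouble when free magnetic particles are supposed to trigger the beats. They apparently need to loosen and then strike the tissue, so even a modest pull between pulses can nearly stop pacing, whatever the calculated peak force. Your bead is cemented into a post, and your electrodes supply the excitation. The magnet only provides a load, which is what a force calibration describes. Dropping to zero would remove the preload you intended.

You can proceed in the ordinary way.

1. Using a post without tissue, in medium and at the working distance, convert deflection to force at each current with F = kx, where k is the stiffness at the bead's height and x is its displacement.
2. Read the currents for 0.1 and 0.3 mN from that curve. Check both rising and falling current, and cover the positions the bead will occupy during contraction, because force varies with distance.
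3. Run the intended waveform on the bare post. Each current edge takes roughly inductance × current change / driver voltage. Confirm on video that the post settles well within 300 ms.
4. Trigger the coil from the electrical stimulator so that the load always arrives at the same phase of the beat.
5. Let each strip settle under the baseline load, then record shortening with and without the extra pulse. Alternate the order across strips, and confirm that there is one contraction per electrical stimulus.
6. Watch the bath temperature, since a continuously powered coil can warm the medium and alter contraction.

Report the change in shortening within each strip, treating strips as your replicates. When calculating tissue tension, include the post's elastic force along with the magnetic pull.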